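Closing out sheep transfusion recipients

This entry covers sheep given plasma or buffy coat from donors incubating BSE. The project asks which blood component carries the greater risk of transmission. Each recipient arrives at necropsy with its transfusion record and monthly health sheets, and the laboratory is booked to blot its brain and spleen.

1. Note any weakness beforehand, because transmissible illness can occur without detectable abnormal PrP.
2. Immunostain neck, chest and lumbar cord for PrP in every sheep, since even healthy recipients might have deposits only there.
3. Grade brain and cord vacuolation blind beside age-matched controls, because ageing also causes vacuoles.
4. Compare components using blot positives, then adding deposit-positive sheep, then those with unexplained signs or lesions. Blots alone could make plasma look misleadingly safe.
5. List cord-only cases separately to check whether this pattern, known from mice and macaques, occurs in sheep.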